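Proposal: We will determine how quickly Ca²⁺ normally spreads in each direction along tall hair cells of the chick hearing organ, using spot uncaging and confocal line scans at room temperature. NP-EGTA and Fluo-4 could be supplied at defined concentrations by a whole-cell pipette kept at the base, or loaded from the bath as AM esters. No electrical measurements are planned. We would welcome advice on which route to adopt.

Review: The first route alters the cell's chemistry in order to observe it, yet the result would be described as normal. Aids of this sort can move the quantity of interest while everything looks technically excellent. Biochemists meet this when they add a proteasome inhibitor to preserve a short-lived protein: they recover more of it, but can recover less of a real binding partner.

In your case, the pipette would drain the cell's own buffers and keep replenishing NP-EGTA, itself a chelator. In rodent outer hair cells, this arrangement can cut speeds to a third, with travel toward the pipette suffering most, probably because fresh cage acts as a sink. For chick cells that is only a suspicion, but you risk reporting a polarity that the electrode created.

I recommend the esters, with the cells left unpatched. Knowing the concentrations is not worth distorting the speed. Start with 20 µM of each ester and 250 µM sulfinpyrazone for 40 minutes at 37°C, and be ready to adapt this rodent recipe. Rinse three times, image at once, and compare directions within a batch at matched response sizes. A patched group run alongside should show whether chick cells share the problem, but take your reported speeds from the intact ones.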